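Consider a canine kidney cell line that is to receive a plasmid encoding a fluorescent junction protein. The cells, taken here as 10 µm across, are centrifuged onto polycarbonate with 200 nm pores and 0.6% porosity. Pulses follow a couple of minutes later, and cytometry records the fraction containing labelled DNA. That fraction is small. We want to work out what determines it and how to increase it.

Most people would first raise the voltage, assuming that centrifugation has sealed every covered pore. Counting the pores shows where that assumption enters.

A cell of diameter D covers an area πD²/4. Pores occupy a fraction p of it, and each has area πd²/4. The number covered is therefore N = p(D/d)², here 0.006 × 50² = 15.

Almost every cell thus has pores available. However, a pore concentrates the field well only when the cell closes it tightly. If a fraction s is sealed, the useful number is roughly sN. Geometry fixes N, whereas s probably depends on adhesion achieved before pulsing. More voltage does not create adhesion.

It follows that we should change the surface. Apply about 12 nm of alumina by atomic layer deposition at 90 °C. For INS-1 cells, alumina greatly exceeds bare, PVP-coated and, on slighter evidence, fibronectin-coated polycarbonate.

Because s is inferred and kidney cells may behave differently, verify the prediction. Hold the spin, two-minute delay and pulses constant, and compare immediate labelled-DNA uptake with and without alumina.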